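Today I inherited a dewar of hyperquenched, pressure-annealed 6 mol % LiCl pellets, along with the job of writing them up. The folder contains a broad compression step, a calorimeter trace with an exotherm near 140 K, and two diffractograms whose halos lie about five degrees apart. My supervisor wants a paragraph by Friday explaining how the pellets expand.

It looks like water, but a salty glass that simply relaxes would too. I need to know whether the dense state still has its own glass transition around 120 K. I'll magnify a fresh scan, stop before crystallization, give the expanded pellet half an hour at 128 K, then cool and reheat. If both passes share one large step near 140 K, like concentrated LiCl, I'll favor relaxation. The reheat alone can't tell me. Other groups' findings are mixed, so I'll also check our pellets by diffraction every 2 K for drift or coexisting halos.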